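Every controlled experiment ends in a subtraction, and anything the control does in common with the treatment is subtracted too.

Consider a poorly soluble drug given to infected mice in DMSO and polyethylene glycol. Control mice get those solvents alone, which sounds fair. But the mixture can itself curb bacteria and inflammation, leaving less disease for the drug to relieve. Mice given saline reveal what the solvents contribute.

Or consider volunteers who gaze into a mirror to induce a sense of unreality, while controls watch a nature film. Solitary viewing in dim light can also leave people feeling detached, so the mirror seems less potent. In both fields, something chosen to be uneventful nudges the very outcome being measured.

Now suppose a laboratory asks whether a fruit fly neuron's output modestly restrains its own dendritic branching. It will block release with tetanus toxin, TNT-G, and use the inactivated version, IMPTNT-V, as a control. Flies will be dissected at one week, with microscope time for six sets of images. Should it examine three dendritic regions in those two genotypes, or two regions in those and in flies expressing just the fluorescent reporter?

Extra regions are attractive, but every comparison would then depend on flies making a foreign protein. That protein is this experiment's solvent or film. If it encourages some branching, the measured gap narrows, and a real restraint might be declared absent.

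IMPTNT-V can indeed alter branching slightly, possibly because it retains some activity. The evidence comes from one cell type, and offers no correction factor for others.

The laboratory should therefore give up a region and keep three genotypes, with the same driver and genetic background. Comparing TNT-G with reporter-only flies gives the total change. Comparing IMPTNT-V with them gives the control's contribution, and comparing the two toxins gives what the active one adds. All three differences should be reported with confidence intervals.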